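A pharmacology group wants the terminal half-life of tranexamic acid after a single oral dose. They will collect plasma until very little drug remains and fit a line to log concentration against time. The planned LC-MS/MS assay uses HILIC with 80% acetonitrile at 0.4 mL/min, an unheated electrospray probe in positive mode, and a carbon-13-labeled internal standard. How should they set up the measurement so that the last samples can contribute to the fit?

**1. Why could the customary precursor, [M+H]⁺, compromise the half-life?**

With this source and eluent, most of the drug's signal belongs to its acetonitrile adduct, [M+ACN+H]⁺. Faster flow and more acetonitrile both reduce the share of [M+H]⁺, which will be under a hundredth of the adduct at the planned settings. Monitoring it alone makes the drug seem poorly ionized. If late samples then fall below the quantification limit, the fit must rest on earlier points, which may not represent the terminal phase.

**2. How should the group find out which ion to use?**

They should first inject a standard through the column in full scan at the working settings, looking for an ion at m/z 199 that co-elutes with [M+H]⁺ at 158. Flow injection is a poor substitute because it overstates the ratio of [M+H]⁺ to adduct by up to twofold. While adjusting gas and flow, they should record both absolute intensities. Extra drying gas and a hotter desolvation line restore some [M+H]⁺, but the adduct stays dominant.

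One working setup is 75% acetonitrile with 25% aqueous ammonium bicarbonate (10 mM, pH 7.4) at 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and a 280 °C desolvation line. The quantifier is 199.3 → 95.1 and the qualifier is 199.3 → 123.2. Calibration uses area ratios to the labeled standard's adduct.

**3. What must they establish before fitting the slope?**

They need accurate results at the concentrations expected in the last samples. The adduct's quantification limit may be about sixfold lower, but that figure rests only on separately made signal-to-noise estimates. If the scan shows a large adduct, they should compare both precursors on low-level spiked plasma in one batch and choose by signal-to-noise, accuracy and precision. They should then calibrate down to the required level, verify accuracy there, and fit only terminal points within that range. With natural logarithms, they report the half-life as ln 2 divided by the magnitude of the slope.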